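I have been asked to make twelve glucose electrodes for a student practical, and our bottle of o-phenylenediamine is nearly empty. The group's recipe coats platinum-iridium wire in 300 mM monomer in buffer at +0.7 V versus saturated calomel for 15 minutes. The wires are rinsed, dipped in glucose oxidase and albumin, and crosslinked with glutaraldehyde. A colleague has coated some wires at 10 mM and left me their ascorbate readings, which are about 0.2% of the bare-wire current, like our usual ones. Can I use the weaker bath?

Those ascorbate readings are small because the polymer insulates the wire as it grows, leaving a thin film that passes peroxide but excludes larger molecules. A few millimolar monomer is enough for that.

When would such readings mislead me? If glucose oxidase were dissolved in the coating bath, the growing film would also have to capture it. Dilute monomer can then give an excellent barrier with very little active enzyme, so I would start at 300 mM and compare glucose responses before diluting. Laboratories disagree about that effect, so it needs checking on one's own electrodes.

Our bath, though, contains only monomer and buffer. The enzyme goes on after the rinse, and its loading is set by the dipping and crosslinking. The polymer's job here is to be a barrier, and my colleague's test measures that directly.

I will use 10 mM and apply the enzyme as usual. The finished electrodes will get our routine glucose calibration and a reading in 1 mM ascorbate before they go to the students.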